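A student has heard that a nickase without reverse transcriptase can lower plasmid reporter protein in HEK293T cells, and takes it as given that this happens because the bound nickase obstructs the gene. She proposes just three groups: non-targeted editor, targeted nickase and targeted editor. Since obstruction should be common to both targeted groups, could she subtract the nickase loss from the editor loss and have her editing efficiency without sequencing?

Start from what each difference contains. Targeted nickase versus non-targeted editor changes both guide and protein plasmid, so that loss could reflect targeting or the swap. Obstruction is unproven, and the editor need not share the loss. Separating the two requires a fourth group, nickase with a matched non-targeting pegRNA. Next, protein comes only from expressed plasmids, whereas sequencing also counts copies never expressed or edited, so even a correct subtraction need not match it. She should run all four groups and calculate efficiency as indel-free, correctly edited amplicon reads divided by all mapped reads.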